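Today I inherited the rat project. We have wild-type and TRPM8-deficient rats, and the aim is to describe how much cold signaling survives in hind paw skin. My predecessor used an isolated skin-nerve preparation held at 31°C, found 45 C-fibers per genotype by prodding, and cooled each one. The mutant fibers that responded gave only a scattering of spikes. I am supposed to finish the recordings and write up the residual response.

A modest sample of fibers often contains no member of a rare class. With 45 units, an unseen class could be as common as 3/45, or about 7%. If it fires hard, I would badly understate what survives. It could even be touch-sensitive, with unremarkable conduction velocities and von Frey thresholds, so checking those won't reassure me.

I need a second search, using cold itself, in both genotypes. First I'll raise the bath to 33–35°C, since 31°C could mask fibers with thresholds near that temperature, and increase flow to speed rewarming. I'll tease each filament down to C-fiber activity with one to five mechanical fields, using those to set the gain for small spikes.

Then I'll sweep a 1 cm³ piece of ice slowly just over the corium, never touching. I want a prompt burst that dies away soon after the ice leaves. Each such spot gets a ring, a single-unit check, time to rewarm, and a 60-second ramp to about 7°C. Afterwards I'll test it mechanically, as it could be a nociceptor or a pure thermoreceptor.

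Every filament goes in my log, negative and multi-unit ones too, so that I can report positives over total tested. I'll budget at least 100 in the mutants and comparable effort in controls before calling anything depleted.

For each unit I'll extract total spikes, peak rate, threshold and static fraction, the share of spikes in the near-plateau phase. That might be seconds 16–60, depending on my temperature trace. Ice selects vigorous units, so I'll plot by search method and calculate percent responders only from prodded ones. Those need repeating at the warmer baseline, or I'll confuse search with holding temperature.

I don't know that rats have such a class. If a handful turn up, I'll test their channel dependence with antagonists before claiming much.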